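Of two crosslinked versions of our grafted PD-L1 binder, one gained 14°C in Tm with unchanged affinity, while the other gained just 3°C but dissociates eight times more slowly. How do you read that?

The two crosslinks are probably stabilizing different things. Tm reports on the folded versus unfolded protein, while the off-rate reports on how hard it is to leave the bound state, so they needn't move together.

The 14°C crosslink most likely reinforces the fold without improving the motif's geometry. The 3°C crosslink probably holds the grafted segment in its bound shape so that contacts fray less readily. If your scaffold is a helical bundle, it needn't be near the graft to do that. Even a stable bundle can have shifted or splayed helices, and because helices are stiff, tying their far ends may reposition the motif. Alternatively, the linker itself may touch PD-L1, especially if it is hydrophobic and near the interface. Eightfold is about 1.2 kcal/mol, within reach of either mechanism. Check the on-rate too, since KD only improves eightfold if that has held steady.

The artifact worth excluding is avidity, because crosslinking can produce a little covalent dimer that dissociates slowly from a dense surface or PD-L1-Fc. Run nonreducing SDS-PAGE and intact mass, then retest freshly isolated SEC monomer beside the parent on a low-density surface. A real gain should persist with single-exponential dissociation. If it is biphasic or density dependent, immobilize the binder and flow monomeric PD-L1 over it instead.

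To separate the two real mechanisms, look at where the linker sits in a model of the complex, then try a different linker chemistry of similar span at the same positions. A retained gain favors conformational restraint, while one that depends on linker chemistry suggests direct contact if the site is within reach of PD-L1.

Assuming it holds up, I'd take the slow-dissociating version forward and build the double crosslink, provided the sites are compatible. The benefits may well combine, though it's not guaranteed. Use orthogonal chemistries if you can, or confirm connectivity by peptide mapping, since mispairing is the main risk. If the double version expresses or binds poorly, keep the slow-dissociating crosslink and add stability through point mutations away from the interface, remeasuring binding for each. The 14°C version is the better choice alone only if heat tolerance matters more than residence time.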